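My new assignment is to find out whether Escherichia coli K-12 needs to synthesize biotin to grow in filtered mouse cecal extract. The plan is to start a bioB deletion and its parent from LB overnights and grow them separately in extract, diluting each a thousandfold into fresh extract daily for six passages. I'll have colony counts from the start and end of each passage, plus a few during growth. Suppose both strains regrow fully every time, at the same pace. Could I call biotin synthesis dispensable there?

What could make a cofactor mutant look better than it is? I know that Listeria menaquinone mutants multiply normally in macrophages for a few hours after rich broth, yet are impaired after a cofactor-limited overnight, probably because broth leaves them a reserve. If I had only an afternoon's growth to go on, I would want a biotin-limited inoculum and an add-back control.

But this design has six thousandfold passages. Each is about ten doublings, making about sixty in all. Anything brought from LB, inside the cells or around them, would be diluted roughly 10^18-fold. No starting store could last through that, and the cells in the final passage are far removed from whatever condition the overnight left their ancestors in. Ordinary preculture will do.

So the work goes as follows.

1. I'll grow independent LB overnights of each strain, wash them, and inoculate extract at equal viable counts.

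2. I'll use one pooled batch of extract throughout, keeping temperature, aeration and transfer times the same for both strains.

3. At every passage I'll plate at the start, during growth and at the end. The intermediate counts will show whether a slower strain is merely catching up overnight.

4. I'll calculate doublings per passage as log2(final count / starting count) and add them up for each lineage.

5. I'll compare the growth rates and yields of mutant and parent, paying most attention to the last passages.

If the mutant is still keeping pace in passage six, as supposed, I'll report that biotin synthesis is dispensable for growth in this extract. I'm going ahead with the LB overnights as planned.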